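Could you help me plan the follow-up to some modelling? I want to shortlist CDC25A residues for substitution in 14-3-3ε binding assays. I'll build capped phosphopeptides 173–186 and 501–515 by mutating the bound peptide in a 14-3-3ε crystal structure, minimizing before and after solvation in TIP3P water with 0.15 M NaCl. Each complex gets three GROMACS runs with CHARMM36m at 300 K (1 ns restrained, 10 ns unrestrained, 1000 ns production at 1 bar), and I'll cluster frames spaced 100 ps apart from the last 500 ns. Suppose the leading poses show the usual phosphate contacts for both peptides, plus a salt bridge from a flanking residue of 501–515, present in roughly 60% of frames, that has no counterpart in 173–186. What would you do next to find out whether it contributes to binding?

I'd first ask how far I can trust that 60%. Protein force fields grew up largely on folded proteins, and simulations rely on a sound starting pose and adequate sampling. These peptides are flexible, but CHARMM36m was also tuned for disordered chains, the phosphate anchors them in a known groove, and capping removes artificial terminal charges. Template bias would worry me mainly if the bridge were inherited from the starting model and never re-formed after breaking.

My other concern is that an exposed salt bridge can be frequent yet worth little, because its partners give up water and freedom to form it. I'd roughly expect 0–1 kcal/mol, or up to fivefold in affinity, which is worth testing.

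So I'd shortlist the residue and order capped pThr507 peptides 501–515 as wild type, alanine and charge-reversed variants, plus an unphosphorylated control. I'd measure their affinities for 14-3-3ε by competition fluorescence polarization or ITC in 0.15 M NaCl. Weaker binding with alanine, and weaker still with reversal, would support a contribution. To attribute it to this bridge, I'd mutate the 14-3-3ε partner and complete a double-mutant cycle, using phosphorylated 173–186 to check that the groove remains intact. If the bridge contributes, the peptide substitution should cost less once its partner is gone.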